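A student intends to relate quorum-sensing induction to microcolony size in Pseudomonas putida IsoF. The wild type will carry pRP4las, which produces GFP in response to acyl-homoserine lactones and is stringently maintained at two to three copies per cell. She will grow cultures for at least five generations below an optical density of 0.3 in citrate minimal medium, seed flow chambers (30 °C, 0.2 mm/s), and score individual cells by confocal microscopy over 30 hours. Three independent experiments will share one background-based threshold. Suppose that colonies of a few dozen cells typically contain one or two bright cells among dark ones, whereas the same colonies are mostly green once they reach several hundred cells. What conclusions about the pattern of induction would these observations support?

GFP indicates that a cell has responded to acyl-homoserine lactones. Several generations of growth at low density dilute signal and GFP carried over from the starter culture, so bright cells arising in the chambers reflect new induction. A shared threshold makes the scoring comparable across colony sizes and experiments.

Could differences in plasmid content produce the early mixture of bright and dark cells? Copy number would have to vary widely, or most cells would have to have lost the reporter. Stringent maintenance at two to three copies gives only about a 1.5-fold range in gene dosage, far too little to explain a few bright cells among dozens at background. Loss is also inconsistent with the time course. Cells without the plasmid would leave permanently dark descendants, yet these same colonies later become mostly green. The early dark cells are therefore largely capable of reporting and have not yet been detectably induced.

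The early bright cells also sit beside dark neighbours that should experience similar signal concentrations, which suggests that individual cells differ in when they respond. As a colony grows, it produces and retains more signal, which would be expected to recruit the remaining cells.

The observations support the conclusion that quorum-sensing induction begins heterogeneously, consistent with stochastic onset in a few cells of small microcolonies. The induced fraction then rises with colony growth, reaching a majority by several hundred cells.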